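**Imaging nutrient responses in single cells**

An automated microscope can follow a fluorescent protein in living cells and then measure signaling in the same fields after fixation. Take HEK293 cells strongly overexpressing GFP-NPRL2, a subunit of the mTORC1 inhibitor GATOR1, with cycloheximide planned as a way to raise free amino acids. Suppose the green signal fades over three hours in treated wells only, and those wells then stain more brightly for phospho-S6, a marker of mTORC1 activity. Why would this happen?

Test amino acid sensing without cycloheximide, which prevents cells from replenishing any short-lived protein. The fluorescence fades because the fusion is constantly degraded, at least in part by proteasomes, and is no longer being made.

Why signaling rises is less certain. NPRL2 loss may contribute, but so may accumulated amino acids or the decay of another inhibitor. Record these images as a response to blocked translation. Then try removing amino acids for 50 minutes and restoring them for 10, comparing against starved wells and confirming with a blot of phospho-T389 relative to total S6K.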